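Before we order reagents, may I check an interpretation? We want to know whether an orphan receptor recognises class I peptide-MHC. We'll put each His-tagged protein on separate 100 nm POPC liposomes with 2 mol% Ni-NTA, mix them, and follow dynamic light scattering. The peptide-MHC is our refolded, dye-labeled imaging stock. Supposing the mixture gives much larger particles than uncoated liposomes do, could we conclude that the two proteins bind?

Not from that comparison. Your readout responds to any clustering, and your blank omits both proteins, so you are assuming that neither does anything alone.

That assumption is least secure for molecules gathered on a surface. Being concentrated and similarly oriented probably enables them to make many weak bonds simultaneously, enough to link particles even when the free protein seems well behaved.

Ligand liposomes might therefore clump with each other while the receptor liposomes merely look on. The size would rise, and you would announce a pairing that doesn't exist.

There is a specific reason to check. Refolded, dye-labeled class I peptide-MHC can make giant Ni-NTA vesicles adhere and accumulates where they meet, although many comparably anchored proteins don't. The evidence is from one laboratory, and small, highly curved liposomes may behave differently.

Measure each coated population separately, matching protein density, total lipid and incubation time to the mixture, and include CD58 liposomes as a comparison. Use at least three preparations. Growth in the peptide-MHC sample alone would reveal a baseline that the mixture must exceed. Since large clusters dominate scattering, don't simply subtract diameters. Confirm with differently labeled giant vesicles, scoring ligand–receptor contacts apart from ligand–ligand ones.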